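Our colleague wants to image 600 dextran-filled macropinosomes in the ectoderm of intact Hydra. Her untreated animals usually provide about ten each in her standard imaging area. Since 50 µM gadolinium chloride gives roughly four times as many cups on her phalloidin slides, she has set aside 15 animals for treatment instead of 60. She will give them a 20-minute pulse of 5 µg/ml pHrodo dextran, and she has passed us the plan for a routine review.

She should budget 60 animals. Her fourfold factor describes cups, but she needs completed vesicles. At this dose and pulse length, gadolinium markedly increases cups in intact Hydra without a detectable increase in filled macropinosomes. Fifteen animals would probably supply about 150 vesicles, a quarter of her target.

The two counts can diverge because cups are intermediates. At steady state, cup number equals initiation rate times lifetime, while vesicle production equals initiation rate times the fraction that close successfully. Cups that stall or abort add to a phalloidin count and deliver nothing.

We recommend revising the plan as follows.

1. Use dextran retained after washing as the measure of yield, since phalloidin and LifeAct report only cups.
2. Divide the target by the control yield for the same imaged area. Here, 600 divided by ten gives 60 animals, whether treated or untreated.
3. Reduce that number only if a cargo pilot shows a gain. Pulse treated and control animals in parallel, wash, relax in 2% urethane and image immediately, because urethane is cytotoxic. Use at least three independent preparations of about ten animals per condition, and analyze animals as nested within preparations.
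4. Keep the baseline tied to intact animals. Amputated body columns threaded on a filament have roughly ten times as many cups per cell as fixed intact animals, and gadolinium adds no significant increase there.
5. Count vesicles in the first treated batch. If cups and cargo disagree, film actin and dextran together, often enough to resolve a cup's roughly two-minute life, and score the fraction that leave a filled vesicle. Try a pH-insensitive dextran too, because poor acidification could leave pHrodo dim.

The reason for gadolinium's mismatch is unresolved, and the uptake evidence is limited to one dose and pulse length. A modest gain remains possible, and her own pilot is the place to look for it.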